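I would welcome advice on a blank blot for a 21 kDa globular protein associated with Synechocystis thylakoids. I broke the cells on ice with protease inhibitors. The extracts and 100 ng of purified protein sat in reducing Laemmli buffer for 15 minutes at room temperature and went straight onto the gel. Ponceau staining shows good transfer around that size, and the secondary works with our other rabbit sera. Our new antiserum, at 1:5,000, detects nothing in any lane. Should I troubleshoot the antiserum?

Yes, start with the antiserum. A membrane-associated protein can lose its band when samples are boiled in SDS, but yours were loaded after a room-temperature incubation, so heat loss cannot explain this blot. With transfer and the secondary accounted for, the blank standard points to the primary antibody.

Keep your sample preparation, and probe a dilution series of purified protein with more concentrated serum, such as 1:500 and 1:1,000. If even generous amounts remain invisible, try another bleed or antibody. Draw no conclusion about expression until you can detect the standard.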